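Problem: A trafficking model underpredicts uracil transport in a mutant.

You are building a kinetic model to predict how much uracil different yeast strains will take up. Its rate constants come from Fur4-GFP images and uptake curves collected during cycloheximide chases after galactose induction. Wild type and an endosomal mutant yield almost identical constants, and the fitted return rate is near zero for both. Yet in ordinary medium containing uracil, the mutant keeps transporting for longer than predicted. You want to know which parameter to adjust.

Likely cause: The calibration conditions removed a process that the model needs. Cycloheximide prevents detectable return of endocytosed Fur4, even in vps37Δ cells that normally recycle it efficiently. A return rate fitted under the drug therefore says little about untreated cells. Lowering the internalization constant to force agreement could assign the difference to the wrong step.

Remedy: Obtain the return term from drug-free cells, and reserve the inhibitor for estimating entry.

1. Express Fur4-GFP in galactose for about 90 minutes. Switch to glucose for 20 minutes to limit further synthesis, and record uptake. Run vps37Δ alongside as a positive control, because wild type routes the permease to the vacuole.
2. Withhold carbon until the surface signal is gone, usually about an hour.
3. Divide each culture. Supply glucose to both portions and 0.1 mg/ml cycloheximide to just one.
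4. Take images and uptake readings at approximately 3, 10, 30 and 60 minutes. Convert readings to 100 × uptake / pre-starvation uptake. Recovery confined to the untreated portion confirms both recycling and its block in your mutant.
5. In fresh cultures with Fur4 at the surface, follow mutant and wild type for up to two hours after either cycloheximide or 40 µg/ml uracil.
6. Estimate internalization as the negative slope of ln(percent initial uptake) against time in cycloheximide. Slower loss supports lowering the mutant's entry rate. Normal loss, with delayed clearance in uracil, supports raising its return rate.
7. Refit the return term to the uracil curves, using the refeeding experiment as independent evidence that return occurs.

Cautions: Rates may differ between triggers, so check that surface ubiquitination is normal and test the revised model on fresh drug-free data. Similar slopes can hide a slight entry defect. Evidence for the block is narrow and its mechanism is unknown, so it does not justify modeling a newly synthesized recycling factor or assuming the same behavior for other permeases.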